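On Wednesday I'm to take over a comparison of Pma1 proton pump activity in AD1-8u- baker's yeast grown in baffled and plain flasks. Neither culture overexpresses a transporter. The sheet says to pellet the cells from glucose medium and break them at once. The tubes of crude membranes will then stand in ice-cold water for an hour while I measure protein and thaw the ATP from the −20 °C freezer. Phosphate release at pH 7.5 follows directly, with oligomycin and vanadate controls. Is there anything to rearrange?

Ice-cold water and a −20 °C freezer make me think of the way Pma1 gets lost in this strain. When intact AD1-8u- cells starve for an hour in ice-cold water, and their crude membranes are then stored at −20 °C, the pump becomes undetectable at pH 7.5.

But what actually goes into the water here? It is a closed tube of finished membranes, being kept cold in the ordinary way. The cells are broken straight after leaving their glucose, so they never sit in water. The freezer holds only the ATP. These are fresh membranes from unstarved cells, exactly the material I want, and I have no reason to add a handling comparison.

I'll incubate 3–10 µg of protein for 60 minutes at 30 °C, in replicate, keeping within the phosphate standards. For each culture, I'll take the rate with 40 µM oligomycin and subtract the rate with oligomycin plus 400 µM vanadate. Then I'll compare the two kinds of flask.

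The sheet stays as written, and I'll run it on Wednesday.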